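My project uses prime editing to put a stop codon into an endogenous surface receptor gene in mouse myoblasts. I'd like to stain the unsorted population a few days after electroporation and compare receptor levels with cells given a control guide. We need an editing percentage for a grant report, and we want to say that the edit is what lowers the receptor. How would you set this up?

Sequence the locus, and take your percentage from that. Collect more than 50,000 reads per amplicon, then divide reads with the intended stop and no indels by all mapped reads. That number alone needs no nickase control.

Your second claim needs more, because a control guide shows only what the whole treatment does to the receptor. For plasmid reporters in HEK293T cells, a targeted nickase without reverse transcriptase gives modestly less protein than a non-targeted editor, even with similar mRNA. Whether that carries over to an endogenous myoblast gene is something to check in your cells.

Electroporate four samples with matched amounts of material: editor or nickase, each with your pegRNA or a non-targeting pegRNA in the same backbone. Stain them together. If the nickase lowers staining more with your guide, targeting contributes background. If both nickase samples fall equally below the non-targeted editor, the construct swap is responsible. If neither falls, no background is detectable.

Put the sequenced percentage in the report, and present receptor reduction separately alongside those controls.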